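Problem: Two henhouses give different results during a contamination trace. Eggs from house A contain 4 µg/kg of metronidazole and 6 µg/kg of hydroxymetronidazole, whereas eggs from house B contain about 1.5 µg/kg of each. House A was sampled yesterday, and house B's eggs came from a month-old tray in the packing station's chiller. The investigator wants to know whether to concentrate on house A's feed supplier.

Storage alone could explain this gap. After a month at 4 °C, expect metronidazole to read roughly 2.5 times too low and its metabolite roughly four times too low. Internal standards added at extraction cannot reveal this.

Keep both feed supplies under investigation. Collect newly laid eggs from both houses on the same day, then assay them immediately or freeze them at −20 °C for up to a month. Do not rank the houses by scaling up the old results, because the loss rates are too poorly established for that.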